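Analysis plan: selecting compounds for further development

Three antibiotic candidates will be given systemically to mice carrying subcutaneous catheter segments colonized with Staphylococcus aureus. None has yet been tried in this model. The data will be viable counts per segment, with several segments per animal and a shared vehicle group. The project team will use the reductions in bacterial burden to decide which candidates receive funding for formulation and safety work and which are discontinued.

Before any candidate is discontinued, it will be tested on intact segments alongside segments split lengthwise before inoculation and implanted lumen down. Intact segments alone could eliminate an active compound, since vancomycin can fail on them while lowering S. aureus counts on split segments. Splitting is not an established cause of that difference, so the pilot will determine which form is used.

Each mouse will carry both forms in separate pockets. Vehicle, each candidate and a vancomycin reference will go to separate groups of several mice once untreated counts plateau. The pilot will be repeated.

For each form, log10 CFU will be averaged within animals, and the effect will equal the vehicle group mean minus the treated group mean. Vehicle counts will be shown by form, because a lower burden on split segments could mean an easier infection that flatters a compound.

Candidates will be judged individually. Those with no response on either form will be held for checks of dose, susceptibility and biofilm tolerance. Those responding similarly on both will proceed on intact segments. Those responding clearly better on split segments will proceed on that form, recorded as active against tissue-exposed biofilm.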